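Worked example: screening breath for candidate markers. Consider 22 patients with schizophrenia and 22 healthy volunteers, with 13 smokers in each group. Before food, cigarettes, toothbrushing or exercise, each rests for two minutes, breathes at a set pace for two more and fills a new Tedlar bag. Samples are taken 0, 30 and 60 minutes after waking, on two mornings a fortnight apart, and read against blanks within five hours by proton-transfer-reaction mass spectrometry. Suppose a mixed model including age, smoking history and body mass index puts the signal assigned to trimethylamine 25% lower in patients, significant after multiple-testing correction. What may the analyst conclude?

Let's start with smoking, since it certainly changes breath. We have 13 smokers among 22 people on each side, sampling before the first cigarette, and smoking history in the model. Patients might still smoke more heavily, but if smokers alone produced a 25% overall deficit, those in the patient group would need to read roughly 40% below the control smokers, even after adjustment. That is a lot to ask of residual differences in habit, so smoking is an unlikely explanation.

Next we ask what the instrument counted. Protonated trimethylamine sits at m/z 60.081, and acetone containing one carbon-13 sits at 60.053. That isotope peak is about 3% of the main acetone signal, so several hundred parts per billion of breath acetone contribute roughly ten at mass 60, enough to rival or exceed trimethylamine. A time-of-flight instrument with a resolving power of several thousand can separate them, whereas a quadrupole cannot. We should therefore check the exact mass, or subtract the contribution predicted from mass 59. This could change the name we give the signal, though the measured group difference would remain.

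Finally, we ask what accompanies the diagnosis. Patients are likely to take antipsychotics and may eat differently, and trimethylamine comes largely from gut bacteria acting on food. Those influences could plausibly reach 25%, and an overnight fast doesn't remove them all. They limit what we can say about cause, which a screen is not expected to settle.

We may conclude that this breath signal is about a quarter lower in these patients, that age, smoking and body mass index are unlikely to explain it, and that it is a legitimate candidate marker. We should report it by mass, calling it trimethylamine only once acetone is excluded. Whether it reflects schizophrenia itself needs testing in unmedicated patients on comparable diets.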